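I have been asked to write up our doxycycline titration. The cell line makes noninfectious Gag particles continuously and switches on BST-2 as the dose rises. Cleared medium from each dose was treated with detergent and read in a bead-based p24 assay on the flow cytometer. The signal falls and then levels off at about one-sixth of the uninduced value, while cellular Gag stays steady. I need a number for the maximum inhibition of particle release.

That plateau could be mostly free antigen, which my beads also capture and BST-2 need not retain. Particle release might keep falling, perhaps twenty- to fortyfold overall, so sixfold is probably my minimum. Other groups' findings conflict, which means I have to test this here.

I will save input at each dose, pellet equal volumes of detergent-free medium for three hours at 23,000 g, and check that pellet plus supernatant antigen matches input. Then I will plot uninduced pellet antigen divided by induced pellet antigen, and take the maximum from that curve.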